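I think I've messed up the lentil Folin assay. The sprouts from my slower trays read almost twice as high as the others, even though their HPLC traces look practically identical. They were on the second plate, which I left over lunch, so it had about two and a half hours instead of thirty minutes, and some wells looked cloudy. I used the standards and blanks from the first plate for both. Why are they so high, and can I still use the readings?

The high readings are almost certainly an assay artefact, and I wouldn't use them. Cloudiness, probably precipitate from the Folin and carbonate mixture, scatters light and reads as extra absorbance. Colour also keeps developing, so thirty-minute standards overestimate a plate left five times as long. You can't reliably correct for either, even in the clear wells. Your first plate is fine, and you only need leftover extract to repeat the comparison.

1. Spin the extracts at about 12,000 g for five minutes and take the clear supernatant.
2. Run both groups in triplicate, mixed across the plate, with fresh standards and blanks on every plate.
3. Time thirty minutes in the dark from adding the carbonate, check for haze, and read at your usual wavelength.
4. If wells still cloud, dilute the extracts, or run the reaction in tubes and spin before transferring to the plate. Treat standards the same way.

If you've run out of extract, what's left in the HPLC vials should do, provided it stayed cold and sealed and you match the solvent in your standards.

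I'd expect the gap to disappear. If some survives, Folin may be picking up ascorbate, amino acids or polymeric tannins that your HPLC method doesn't show well. Assaying with and without PVPP, which removes most phenolics, would tell you how much of the signal is non-phenolic.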